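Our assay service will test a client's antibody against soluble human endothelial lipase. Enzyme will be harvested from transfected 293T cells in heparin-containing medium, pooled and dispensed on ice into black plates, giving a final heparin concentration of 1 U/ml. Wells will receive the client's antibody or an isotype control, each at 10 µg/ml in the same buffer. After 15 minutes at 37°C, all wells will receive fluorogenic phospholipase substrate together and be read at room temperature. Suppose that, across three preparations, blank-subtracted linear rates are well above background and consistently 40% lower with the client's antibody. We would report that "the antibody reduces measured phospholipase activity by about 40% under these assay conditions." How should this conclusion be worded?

The enzyme starts on the cell surface, and heparin releases it into the medium. Some will already be cleaved or inactive by harvest, but pooling gives both antibody groups the same mixture. Heparin could mask an epitope or alter the enzyme's stability, so the percentage might differ without it. Still, it is present at 1 U/ml throughout, and the sentence claims nothing about cell-bound enzyme or plasma.

From ice, the enzyme goes to 37°C for 15 minutes, where some may unfold or stick to the plastic. The control wells have the same wait, buffer and amount of immunoglobulin, so those losses are shared. If the client's antibody accelerates inactivation or aggregates the enzyme instead of blocking its active site, that still reduces measured activity. Incomplete binding would likewise matter only if I were claiming maximal inhibition.

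Nothing is washed away before substrate is added. The wells receive it together and cool together, and linear rates argue against substrate exhaustion or serious temperature drift. A constant fluorescence contribution from the antibody would not alter a slope. Quenching or substrate sequestration large enough to remove 40% of the signal seems unlikely at 10 µg/ml against a matched isotype.

What else contributes to the rate? Conditioned medium may contain other phospholipases, so the remaining 60% need not all be endothelial lipase. That would matter if the report assigned a percentage inhibition to that enzyme specifically, but it says measured phospholipase activity. Rates well above background make subtraction error a poor explanation, and agreement across three preparations argues against one odd harvest.

I would keep the wording as proposed: "The antibody reduces measured phospholipase activity by about 40% under these assay conditions." I am confident that the stated results support it.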